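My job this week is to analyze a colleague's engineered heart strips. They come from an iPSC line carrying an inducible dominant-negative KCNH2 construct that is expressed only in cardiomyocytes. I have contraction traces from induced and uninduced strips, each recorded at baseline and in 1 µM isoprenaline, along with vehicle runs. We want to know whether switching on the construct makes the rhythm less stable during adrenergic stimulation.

Most people would simply compare beat variability before and after isoprenaline, and I should check that this fits. It can fall short with inherited KCNH2 variants, because sympathetic neurons carry them too and may become hyperactive. A bath drug would then skip part of the defect, and I would need to attach mutant neurons and stimulate them.

Our construct is expressed only in cardiomyocytes. Neurons made from this line would have normal channels, so there is no neuronal defect for the drug to bypass. The ordinary comparison answers our question.

I'll take equally long windows at baseline and after the rate settles, mark the contractions, and calculate the standard deviation of interbeat intervals. Each strip contributes one change from baseline. I'll compare those changes between induced and uninduced strips, using the vehicle runs to account for drift. I'll also plot rate and read the raw traces, since a missed peak can look like a pause. Then I'll write up how suppressing the channel in muscle affects rhythm under beta-adrenergic stimulation.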